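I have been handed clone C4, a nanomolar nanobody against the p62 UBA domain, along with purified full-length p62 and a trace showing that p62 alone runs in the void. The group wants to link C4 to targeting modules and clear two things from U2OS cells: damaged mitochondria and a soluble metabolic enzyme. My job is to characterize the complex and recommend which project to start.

My first instinct is to look for C4 in the void, since it adds about 13 kDa per subunit and binds far from PB1. But a distant epitope does not guarantee preserved assembly. A UBA nanobody can break the oligomers and move p62 much later, near a PB1 mutant. That rests on one nanobody with an unknown mechanism, so I need to measure what C4 does.

I will first run wild-type p62 and K7A/D69A to mark both ends of the likely shift. Globular standards would mislead me because p62 has disordered regions. I will also run C4 alone.

Next I will titrate C4 against fixed p62 until it exceeds the subunits, with free C4 well above the dissociation constant. The crucial thing is to collect continuously from the void through free C4, looking hardest at the mutant's position and just ahead of it. If p62 leaves the void, gels must show it reappearing at full length, or I could be seeing precipitation or proteolysis. Even co-elution with the mutant would not justify calling it monomeric.

For confirmation, I will count large particles by negative-stain electron microscopy, and p62 puncta in C4-expressing cells with and without bafilomycin A1. A decrease that survives the blockade argues against faster clearance, although ubiquitin competition could also explain it.

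Capture needs concentrated LC3-interacting motifs, supplied by either p62 oligomers or the target. I will therefore compare soluble, oligomeric and mitochondrial mCherry-GFP reporters, scoring red-only puncta and protein loss. My positive control will be p62 fused directly to the targeting module, and I will verify dependence on p62 and ATG5.

If C4 disrupts assembly, I will recommend mitochondria first and seek an oligomer-preserving binder for the enzyme. I cannot assume that simply multimerizing the enzyme would suffice, because the required density is unknown.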